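A microbiologist would naturally assume that sonication strong enough to break up an untreated biofilm will break up a treated one. But caffeine can toughen films of the mouth bacterium Streptococcus mutans, probably by inducing an adhesive protein. Each surviving clump should grow as one colony, making the treatment look deadlier than it is.

Gene delivery researchers meet a similar surprise when sizing purified lentiviral vectors by light scattering. The particles can appear several times too large, because they cluster, probably through their surface sugars, and the instrument sizes each cluster whole.

Both methods mistake a crowd for one of its members. Number comes out low, or size comes out high.

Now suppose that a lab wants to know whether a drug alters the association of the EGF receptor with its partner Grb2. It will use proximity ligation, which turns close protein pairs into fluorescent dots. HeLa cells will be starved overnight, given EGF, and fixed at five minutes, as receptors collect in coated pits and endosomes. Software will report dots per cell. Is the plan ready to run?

Here, too, the units assemble in spaces smaller than the method can resolve, so arrivals may add bulk without adding number. A dot could hold many pairs, as a clump holds many bacteria. The count would understate recruitment, and a drug that halved the pairs in each pit might look inactive.

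For this receptor, that remains a possibility to test. The calcium-entry proteins STIM1 and Orai1 offer a precedent: stimulation can enlarge their dots while the count stays level. Other labs find more dots, and neither the disagreement nor the enlargement has a tested explanation.

Fixed dots can't be shaken apart like bacteria, so the plan needs a pilot that measures them whole. Prepare cells with and without EGF, amplify them for the same time, and take unsaturated images. Using one threshold and no filter that rejects large or irregular dots, measure number, area and intensity. Commit to whichever distinguishes the two groups most consistently before testing the drug.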